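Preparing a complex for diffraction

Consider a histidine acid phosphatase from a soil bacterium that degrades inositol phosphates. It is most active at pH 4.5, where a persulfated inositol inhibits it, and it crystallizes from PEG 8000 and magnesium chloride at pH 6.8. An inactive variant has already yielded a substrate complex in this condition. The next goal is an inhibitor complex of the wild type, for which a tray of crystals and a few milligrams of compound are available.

The soaking pH should be chosen from inhibition measurements. Simply supplementing the growth drop may fail, because a highly charged analogue can bind around a hundred times more weakly a few pH units from its best value. Neither the catalytic optimum nor the substrate complex identifies that value.

Determine IC50 at one substrate concentration from pH 6.8 to about 2.5. For a competitive inhibitor, calculate Ki = IC50/(1 + [S]/Km) with the matching Km, and regard [L]/([L] + Ki) as a best case for occupancy.

Next, prepare a fresh soak at the pH of strongest inhibition that the lattice withstands, with ligand close to saturation. If that is pH 3.0, a starting recipe is 0.6 M glycine, 20% PEG, 20% glycerol and 9 mM inhibitor for 10–25 minutes. The concentrated buffer overrides carried-over liquor. For cryoprotection, raise only PEG and glycerol. Accept the complex when omit density covers the entire molecule.

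This practice rests on little evidence, and removing divalent salts may contribute to its success. Parallel soaks with and without magnesium can test that contribution.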